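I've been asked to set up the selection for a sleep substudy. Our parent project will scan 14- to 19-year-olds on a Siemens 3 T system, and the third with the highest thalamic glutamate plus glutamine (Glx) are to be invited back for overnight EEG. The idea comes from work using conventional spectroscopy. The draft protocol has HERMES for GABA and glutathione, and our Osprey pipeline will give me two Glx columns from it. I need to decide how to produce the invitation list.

Taking the top third depends entirely on who ranks above whom, and the ranking we have in mind is the one from short-echo-time PRESS. In the adolescent thalamus on this kind of setup, neither HERMES sum Glx nor GABA difference Glx reliably gives that ranking. I could sort either column and invite a noticeably different group of teenagers.

Could I convert to PRESS units first? That would leave exactly the same names at the top. Tissue correction doesn't reliably restore agreement either. The sum is tempting because it avoids subtraction, but both spectra use all the acquired data, and sum Glx correlates with linewidth. Nor does the difference spectrum agree consistently better.

So here is what I need to do.

First, and most important, I'll get PRESS into the protocol before scanning starts, in the same thalamic voxel, at an echo time of 35 ms. With 64 averages repeated every 2 seconds, I'm asking for about two minutes, plus setup and a water reference.

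Second, I'll name it in advance as the selection variable. Whether PRESS is closer to true Glx isn't established, but it keeps us comparable with the work behind our hypothesis.

Third, I'll check our own setup, because labs don't all get the same result. For participants with both scans, I'll calculate the Spearman correlation of sum Glx with PRESS, then of difference Glx with PRESS, each with a confidence interval. If one is convincingly strong, that would support using it to rank a later wave, though not to supply absolute values.

Fourth, anyone who ends up with only HERMES will have their Glx marked exploratory and kept out of the PRESS column. A mixed column would let the method influence who gets invited.

Then I'll sort the PRESS values and send invitations to the top third.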